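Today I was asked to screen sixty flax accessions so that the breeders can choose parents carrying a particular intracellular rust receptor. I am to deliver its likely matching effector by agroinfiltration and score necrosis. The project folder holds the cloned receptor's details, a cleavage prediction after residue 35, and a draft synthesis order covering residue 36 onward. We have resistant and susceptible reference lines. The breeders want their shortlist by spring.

Every score will depend on this one construct. If it is inactive, I will report that good parents lack the receptor. Thirty-five residues is long for a signal peptide, and an overshoot of even a few could remove something needed for stability or recognition. I cannot simply switch to full length, because that fails for some effectors too.

I will therefore change the order to the whole spliced coding sequence. From that I can amplify versions lacking 20, 25, 30 and 35 residues, placing a start codon before nucleotide 3k + 1 for a deletion of k and keeping the native stop. I will add a second predictor's site if it differs. The spacing is only a lightly supported rule of thumb, so the plants must decide.

All versions, including full length, go into one vector. I will test them in tobacco with and without the receptor, beside a known recognised pair, and then in both reference lines. The screen gets whichever version gives clear, repeatable necrosis only when the receptor is present.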